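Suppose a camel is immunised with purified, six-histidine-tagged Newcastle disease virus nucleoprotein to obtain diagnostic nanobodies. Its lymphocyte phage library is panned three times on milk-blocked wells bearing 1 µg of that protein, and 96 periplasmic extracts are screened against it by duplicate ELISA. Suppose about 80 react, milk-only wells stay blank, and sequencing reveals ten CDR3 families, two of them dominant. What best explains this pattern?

I start by asking what, besides nucleoprotein, was available for selection. The histidine tag was present in the camel, the panning wells and the screen, and milk-only wells wouldn't expose a tag binder. But it is six flexible residues on a foreign, strongly immunogenic protein of roughly 490, which also tends to assemble into repetitive rings and filaments. Such tags are usually weak immunogens, and nanobodies tend to favour folded surfaces. To explain this result, the tag would have to outcompete that entire protein across most of ten families. An occasional tag binder is possible, but a panel dominated by them is unlikely.

Then I consider the milk and plastic, both of which can select sticky phage. Those clones should also react in milk-only wells, as should extracts that give background through the detection reagents. The blanks argue directly against that. Adsorption to plastic can also partly unfold the antigen, so a few clones might prefer the coated form, although they would still be recognising nucleoprotein.

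The protein preparation could also carry expression-host contaminants through every stage. With purified material, these would occupy only a small share of the coating, and they would need to overwhelm the response to an abundant, highly immunogenic antigen to account for 80 positives. Nothing here suggests that.

My reading is that immunisation and panning successfully enriched real nucleoprotein-binding nanobodies. About 83% positives is reasonable after three rounds from an immune library. The ten CDR3 families suggest roughly ten B-cell lineages, with two dominating through some combination of starting abundance, affinity, display and phage growth. They needn't represent ten epitopes, and the dominant two needn't bind best. I'd carry forward a representative of each family, checking an unrelated histidine-tagged protein and native viral antigen during ordinary diagnostic characterisation.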